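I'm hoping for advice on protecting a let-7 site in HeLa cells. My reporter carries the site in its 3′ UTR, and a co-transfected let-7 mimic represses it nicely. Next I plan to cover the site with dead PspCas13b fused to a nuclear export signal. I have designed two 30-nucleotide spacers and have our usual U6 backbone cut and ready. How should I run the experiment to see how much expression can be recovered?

Clone those spacers into a U1 cassette, because the guide has to reach the cytoplasm to compete with let-7. U6 transcripts largely stay in the nucleus whatever export signal Cas13b carries, so protection could be feeble even with a well-placed spacer. U1 guides acquire a cap and are exported, letting your existing protein do more.

Assemble roughly 400 bp of human U1 promoter, an adenosine as the first transcribed nucleotide, your spacer and then the direct repeat. Add the ten or so native downstream nucleotides and finish with the U1 3′ box instead of a polymerase III terminator. None of the snRNA body should remain, so drop stem-loop 4 and the Sm site, a signal for nuclear re-import.

First check that each spacer gives knockdown with active PspCas13b. Then switch to the dead protein and measure the reporter with and without mimic. Run your U6 versions alongside, giving each promoter its own non-targeting control. Protection against endogenous miRNAs is untested, so repeat the comparison without mimic before claiming that too.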